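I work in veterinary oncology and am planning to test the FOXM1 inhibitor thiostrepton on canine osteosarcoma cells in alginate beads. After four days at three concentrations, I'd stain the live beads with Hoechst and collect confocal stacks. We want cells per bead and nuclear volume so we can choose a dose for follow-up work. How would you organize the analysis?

Start by confirming that your treated cells still show nuclei. A different FOXM1 inhibitor, FDI-6, leaves roughly half of human 786-O kidney cancer cells in gels without visible Hoechst nuclei after three days at 135 µM. Your drug and cells might not share that behavior, but if they do, you would mistake unstained cells for lost ones.

Take day-four beads from the vehicle and highest-dose groups. Give them 30 minutes in 2 µM calcein-AM plus 4 µM ethidium homodimer-1, which label live bodies and dead cells respectively, adding 5 µg/mL Hoechst 33342 with 8 minutes left. Lay the channels over transmitted light and step through about 100 cells per group.

If you find Hoechst-negative treated bodies where controls just as deep stain brightly, attempt segmentation on calcein, accepting any shape and adding bodies seen only with ethidium or transmitted light. Have someone count blind to see whether it works. Credit fragments to their enclosing cell, and give the undetectable and fragmented fractions whenever you quote nuclear volume.

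If you instead find one nucleus in practically every cell, choose your dose from the nuclear counts.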